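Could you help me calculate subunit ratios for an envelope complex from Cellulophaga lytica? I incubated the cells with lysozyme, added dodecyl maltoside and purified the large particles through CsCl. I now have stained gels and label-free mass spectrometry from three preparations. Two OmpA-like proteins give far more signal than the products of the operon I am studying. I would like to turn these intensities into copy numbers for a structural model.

A quick calculation would build your model around two probable contaminants. They may be riding on peptidoglycan that escaped digestion in intact cells, and normalisation cannot distinguish that from membership.

First, remake the sample, beginning with detergent lysis, clarification and a 140,000 × g spin. Next, resuspend the pellet in detergent buffer containing 5 mM EDTA and 0.5 mg/mL lysozyme, and warm it to 37 °C for 15 minutes. Repeat the spin to shed untethered proteins, then band and quantify. Run your original procedure alongside on the same harvest, since this remedy has had little testing.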